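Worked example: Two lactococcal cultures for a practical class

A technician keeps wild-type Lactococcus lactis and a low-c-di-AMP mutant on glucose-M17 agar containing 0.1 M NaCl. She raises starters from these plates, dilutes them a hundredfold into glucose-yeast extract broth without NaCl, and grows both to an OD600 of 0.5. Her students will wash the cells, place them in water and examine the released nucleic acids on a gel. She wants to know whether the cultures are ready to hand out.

The cultures can be used as they are. A low-c-di-AMP mutant may appear deceptively stable in water when its final growth takes place in glucose-M17, heart infusion or salted broth, because the protection outlasts washing. Here the protective medium was used only for maintenance. The cells to be tested grew in unsalted glucose-yeast extract, which reveals the defect. Students should therefore process equal volumes as planned and read stronger DNA and rRNA bands as greater lysis. Evidence across strains is sparse, so a trial run is sensible with any unfamiliar mutant.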